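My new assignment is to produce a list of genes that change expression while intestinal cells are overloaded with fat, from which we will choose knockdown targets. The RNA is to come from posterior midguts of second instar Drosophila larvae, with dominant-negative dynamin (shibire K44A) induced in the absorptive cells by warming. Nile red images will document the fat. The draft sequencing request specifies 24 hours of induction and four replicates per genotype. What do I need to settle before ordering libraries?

The gene list depends on the guts being fatty when I extract them. With this induction in second instars, most of the posterior midgut is droplet-filled at 6 hours and nearly clear by 24. The draft would have us choosing targets from tissue that had already lost its load.

I'll stain at 0, 6 and 24 hours beside identically warmed driver-only controls. Once that confirms the timing, I'll collect every RNA replicate at about 6 hours, stain siblings from each collection, and sequence only batches whose siblings are loaded.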